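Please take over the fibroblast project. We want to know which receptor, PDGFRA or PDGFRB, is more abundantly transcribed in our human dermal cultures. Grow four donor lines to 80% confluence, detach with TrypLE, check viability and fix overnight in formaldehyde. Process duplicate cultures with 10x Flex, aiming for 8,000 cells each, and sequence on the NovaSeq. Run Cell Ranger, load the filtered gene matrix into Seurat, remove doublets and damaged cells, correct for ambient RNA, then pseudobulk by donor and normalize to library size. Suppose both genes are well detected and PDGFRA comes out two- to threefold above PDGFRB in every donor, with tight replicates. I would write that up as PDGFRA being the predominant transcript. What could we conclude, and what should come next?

The interpretation depends on what a Flex count represents. Flex hybridizes pairs of probes to fixed RNA, ligates them and counts the ligated products. Each gene's total therefore reflects its abundance multiplied by the number and efficiency of its probe pairs. PDGFRA and PDGFRB use different probes, whose performance depends on sequence, target accessibility after fixation and the isoforms present.

Some possible problems are unlikely to explain your result. TrypLE can clip surface receptors, but a brief detachment should do little to their existing messages. Ambient RNA and doublets are handled in your pipeline and should matter little for two well-detected genes in fibroblast cultures. Confluence and serum can shift receptor expression, but that simply limits the finding to your culture conditions.

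Probe bias does survive. If the two messages were equally abundant, but the PDGFRA probes yielded two to three times as many products per transcript, you would see precisely this result. It would repeat tightly in every donor because every sample receives the same probes. Library-size normalization divides both genes by the same number, leaving the bias intact, and the filtered gene matrix hides disagreement among individual probes. Even correcting for probe number would leave their efficiencies unknown. These data are well suited to comparing one gene across donors, but much less suited to ranking two genes.

I would conclude that both genes are expressed and that PDGFRA gives the higher Flex signal. It may really be more abundant, but I'm confident that a difference this size is at risk of being technical. Before writing “predominant,” I would add one measurement: reverse-transcription digital PCR on unfixed RNA from matched cultures of the same four donors, targeting exons shared by each gene's main isoforms and calibrated with quantified RNA standards to correct for conversion efficiency. If the excess persists, you can report PDGFRA as the more abundant steady-state transcript in these cultures.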